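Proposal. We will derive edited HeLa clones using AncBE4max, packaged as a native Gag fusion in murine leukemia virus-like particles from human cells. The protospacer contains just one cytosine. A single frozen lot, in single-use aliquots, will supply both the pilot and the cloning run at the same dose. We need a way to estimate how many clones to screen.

Review. Bystander edits are the customary objection, but this protospacer has no second cytosine.

I also considered that the editor is produced as part of a larger protein, whose other coding sequence can restrict the yield. Native Gag can reduce AncBE4max loading relative to a human-codon version, so these particles may well understate what the enzyme can do.

That would mislead anyone judging the enzyme. You are predicting only what this lot will do, and any underloading is the same in the pilot and the run.

Use an ordinary pilot. Treat cells at the intended dose, genotype a small set of clones, and divide the number you need by the fraction with the desired genotype, allowing a margin for sampling error.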